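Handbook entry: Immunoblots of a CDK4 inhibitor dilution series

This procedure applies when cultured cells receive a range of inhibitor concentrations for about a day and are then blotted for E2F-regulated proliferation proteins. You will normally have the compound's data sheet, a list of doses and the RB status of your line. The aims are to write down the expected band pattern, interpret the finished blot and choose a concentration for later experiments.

1. **Look up the compound's Ki for each CDK, including CDK1 and CDK2.** Potency against CDK4 explains where suppression begins, but weaker targets can govern the last lanes. Use one assay platform where possible, because estimates differ between laboratories.

2. **Compare your highest dose with every target.** For an ATP-competitive compound, calculate IC50 = Ki × (1 + [ATP]/Km). This is a rough guide, since cellular ATP and serum binding raise the dose needed. Even a selectivity margin of several hundredfold can be exhausted at a few micromolar.

3. **If CDK1 or CDK2 is within reach, predict that several bands will fade and then partly return.** This step matters most. The customary curve that falls to a plateau assumes that cells always stop in G1, where cyclin B1 and FOXM1 are depleted. Broader inhibition can hold them in G2/M, where both are abundant. With atirmociclib, expect several bands at about 4 µM to be stronger than at middle doses, though generally weaker than vehicle. If all doses remain selective, predict the ordinary decline.

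4. **Run replicate twofold dilutions, and do not force a monotonic fit.** Some proteins will not rebound, and turning points can move with cell line and exposure time.

5. **Measure DNA content, RB phosphorylation and growth in parallel wells.** Bands alone cannot tell you whether cells are dividing. G1 accumulation with reduced phospho-RB supports CDK4 inhibition. Returning bands with more G2/M cells and stalled growth suggest further targets. Returning growth suggests escape or loss of drug.

6. **Add an RB-deficient line and a more selective inhibitor.** Arrest through CDK4 requires RB, so substantial activity without RB marks a dose as suspect. The comparator should maintain suppression and G1 arrest in RB-proficient cells.

7. **Choose a lower dose with clean G1 arrest for mechanistic work.** Describe any high-dose rebound as probably off-target, because the evidence is correlative and does not identify a kinase.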